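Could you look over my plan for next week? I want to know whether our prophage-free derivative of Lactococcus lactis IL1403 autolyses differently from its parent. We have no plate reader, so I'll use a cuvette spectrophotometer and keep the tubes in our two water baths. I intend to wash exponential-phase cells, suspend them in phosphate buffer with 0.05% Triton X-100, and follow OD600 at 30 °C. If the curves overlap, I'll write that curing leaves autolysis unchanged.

The standard Triton assay will make these strains look alike even though they differ. Prophage-free IL1403 lyses faster than its parent in plain phosphate buffer at 37 °C, but with detergent the two lyse alike at both 30 and 37 °C. Simply omitting Triton is not enough, since both lyse weakly in plain buffer at 30 °C. You need to vary detergent and temperature together, in tubes just as you would in a plate.

1. Grow at least three independent cultures of each strain in M17 with 0.5% glucose to an OD600 of 0.6.
2. Pellet the cells at 5,000 × g for 15 minutes at 4 °C, and wash them once in 50 mM potassium phosphate, pH 7.0.
3. Resuspend each culture in that buffer to an OD600 of 0.7, making one portion with 0.05% Triton and one without.
4. Divide each portion between baths at 30 and 37 °C. Three cultures per strain will give you 24 tubes.
5. Read OD600 at time zero and every 15 minutes against the matching buffer blank. Mix gently before each reading, and stagger the starts so that every tube keeps the same schedule.
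6. Calculate percentage lysis as 100 × (1 − ODt/OD0), where ODt and OD0 are the blank-corrected readings at time t and at the start.

Compare the strains within each condition, judging any gap against the variation between independent cultures. If only plain buffer separates them, keep that condition for later work. If a gap persists in Triton, the detergent assay is enough. Clear but equal lysis means no difference under that condition, while barely any lysis in either strain calls for a longer run. Give the buffer and temperature with each conclusion.

If 24 tubes are too many to read by hand, run the six that contain plain buffer at 37 °C.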